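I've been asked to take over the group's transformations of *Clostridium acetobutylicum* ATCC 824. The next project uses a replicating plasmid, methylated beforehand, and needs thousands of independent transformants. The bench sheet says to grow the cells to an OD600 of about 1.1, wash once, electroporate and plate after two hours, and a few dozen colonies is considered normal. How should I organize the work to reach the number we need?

I should make four changes together: harvest early, wash twice, add DMSO and lengthen recovery. These give roughly 3,000 times more transformants per microgram than the sheet's method, which would need endless repeats. No single change has been shown to be responsible, so I'll keep them all.

1. I'll methylate the plasmid in *E. coli* carrying pAN2.
2. I'll grow serial dilutions of the strain overnight in 2×YTG, anaerobically at 37°C, then add 10 mL of one still growing well to 310 mL of medium.
3. At OD600 0.2–0.25, I'll spin the culture in six tubes at 5,000 × g for 10 minutes at 4°C. If I want more cells, I must grow more culture rather than wait.
4. Each pellet gets a 40 mL wash, then a 15 mL wash, in ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4). I'll pool into two tubes before the last spin.
5. I'll resuspend everything in about 1.6 mL of buffer and add DMSO to 10% (w/v), even for use that day.
6. After two minutes on ice with at least 10 µg of plasmid, 590 µL of cells gets pulsed at 2.0 kV, 25 µF and infinite resistance, in a cuvette that holds that volume.
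7. I'll add 1 mL of warm anaerobic 2×YTG, transfer into another 9 mL and allow at least four hours at 37°C.
8. I'll pellet at room temperature, resuspend in 0.5 mL and plate dilutions on selective clostridial growth medium.

Results differ between labs, so I'll run the sheet's method alongside with the same plasmid. For each, transformants/µg is colonies ÷ (µg of DNA × fraction plated). Two poor yields would send me to check methylation and oxygen exposure. I'll switch if the new preparation clearly wins and a second batch agrees, and otherwise keep the sheet.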